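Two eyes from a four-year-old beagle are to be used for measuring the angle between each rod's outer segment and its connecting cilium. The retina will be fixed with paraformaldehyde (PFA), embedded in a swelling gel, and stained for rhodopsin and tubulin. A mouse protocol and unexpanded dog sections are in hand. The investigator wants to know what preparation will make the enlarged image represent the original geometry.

Angles survive enlargement when structures stay intact and swell uniformly. The cilium meets that condition after the mouse protocol's 15-minute fixation. Dog outer segments instead tear and bulge, probably because their stacked membranes need more stabilization. Normal tubulin therefore cannot vouch for the angle, and the more fragile compartment must set the fixation time.

Extra crosslinking might be expected to restrict swelling, but with 90 minutes of SDS denaturation at 95°C, expansion remains about fourfold. Hence, fix the eyecups for **3 hours in 4% PFA plus 24 hours in 2% PFA**, and verify rhodopsin outlines against the unexpanded sections.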